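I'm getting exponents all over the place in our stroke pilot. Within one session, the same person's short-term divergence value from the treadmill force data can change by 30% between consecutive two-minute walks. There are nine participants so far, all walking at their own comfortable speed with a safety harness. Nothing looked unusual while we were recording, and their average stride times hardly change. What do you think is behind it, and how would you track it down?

I'd suspect too few strides first. Two minutes may give only 60 to 100 after stroke, and exponents from records that short can be unreliable even when mean stride time is steady.

Overlay the divergence curves from your worst pair of walks, then work through these:

- Test record length by recomputing on sliding 40-stride blocks. If values swing as much within walks as between them, short records are the likely problem. Aim for at least 150 strides, or average several bouts.
- Check that the processing is identical. For each signal, fix the stride count, delay, dimension and fitting window, and resample to average 100 points per stride. Plot gait events too, since toe drag or belt crossover can confuse detection.
- If the curves look alike but the slopes differ, move the fit's endpoints and check that they span the rapid rise. In healthy walking, vertical force levels off well before COP, so one window may not suit both. Timing may differ after stroke, so judge from your own curves.
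- Look for handrail contact, harness tension or wandering on the belt. Support shows up as mean vertical force below body weight, and wandering as slow COP drift. Keep the harness slack, standardise hand use and remove drift.
- Compare first and second walks across all nine people. A consistent direction suggests familiarisation or fatigue, which calls for more practice or seated rests.

If repeatability stays poor, try a lower-back accelerometer, or fall back on step time variability and asymmetry. Calculate the smallest detectable change from these repeats before the main study, so you know whether your expected effect is measurable.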